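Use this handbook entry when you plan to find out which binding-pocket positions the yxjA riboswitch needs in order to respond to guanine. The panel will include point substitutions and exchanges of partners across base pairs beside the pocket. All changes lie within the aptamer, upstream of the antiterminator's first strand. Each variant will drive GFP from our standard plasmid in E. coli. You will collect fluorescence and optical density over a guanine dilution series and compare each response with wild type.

Run this panel as an ordinary dose-response comparison. Extra controls become relevant when several pairs are swapped across the terminator stem, which can impair termination even with complementarity preserved. This panel leaves that stem untouched. Deleting the aptamer would turn every variant into the same construct, so separate terminator-only reporters would add nothing.

1. Sequence the promoter and entire leader of each plasmid. A difference can be assigned to your mutation only if the rest matches wild type.

2. Start at least three cultures per variant from separate colonies. Repeated wells from one culture capture pipetting error but miss variation between cultures.

3. Put wild type, cells without GFP and medium alone on every plate. These supply the reference response, cellular autofluorescence and the medium's background.

4. Dilute the cultures into defined medium containing the guanine series, including a zero. Rich medium brings purines of its own. Match the solvent across wells and check for precipitate, since guanine dissolves poorly.

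5. Read fluorescence and optical density at a comparable stage of growth. GFP accumulation depends on growth as well as transcription.

6. Subtract the medium background from both readings, divide fluorescence by density, and subtract the corresponding value for cells without GFP. This keeps a thin culture from looking repressed.

7. Plot expression against guanine concentration. Report the untreated level, the fold repression and, where the curve reaches a plateau, its midpoint. The midpoint reflects uptake and transcription as well as binding, so do not call it a dissociation constant.

8. Compare each variant with wild type, using the variation between cultures. A variant that stays bright shows that the aptamer change disrupts regulation, although fluorescence alone does not separate lost binding from altered folding.

Record reproducible differences as effects of the aptamer mutations, and take those variants forward to binding assays.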